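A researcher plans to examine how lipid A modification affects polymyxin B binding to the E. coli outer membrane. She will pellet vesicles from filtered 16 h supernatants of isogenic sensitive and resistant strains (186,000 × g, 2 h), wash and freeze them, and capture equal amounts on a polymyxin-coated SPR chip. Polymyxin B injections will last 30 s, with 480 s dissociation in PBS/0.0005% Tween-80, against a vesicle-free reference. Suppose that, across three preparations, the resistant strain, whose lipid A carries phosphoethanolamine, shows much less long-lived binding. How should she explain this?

Consider what a lipid A molecule goes through here. It receives phosphoethanolamine at the inner membrane, travels to the outer leaflet and leaves in a vesicle, still surrounded by LPS and outer membrane proteins. It then waits in spent medium and is pelleted, washed and frozen. Those steps should not remove the covalent modification, so it meets polymyxin with its negative charge still reduced.

Vesicles can differ from the cell surface in protein content, curvature and lipid asymmetry. To create this result, however, those differences would have to remove most of the stable binding in just one of two isogenic, identically handled strains. They are much more likely to shift absolute binding modestly in both. Capture on polymyxin could also favour the resistant strain's less modified vesicles, but that would narrow the difference, and equal capture excludes simply having less material.

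She should explain the result as an effect of the lipid A modification. Phosphoethanolamine masks phosphate charge and adds an amine, weakening the interactions that let polymyxin progress from transient contact to stable insertion and accumulation. Less drug is therefore retained, consistent with the strain's resistance. The vesicles are a reasonable model for this outer membrane step, although reduced retention alone does not show which stage of binding is most affected.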